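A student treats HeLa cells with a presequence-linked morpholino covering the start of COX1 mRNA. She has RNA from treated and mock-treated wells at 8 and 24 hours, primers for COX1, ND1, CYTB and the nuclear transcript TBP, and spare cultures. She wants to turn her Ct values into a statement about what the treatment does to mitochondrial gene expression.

An mRNA's steady level equals its production rate divided by its decay constant. A morpholino cannot cleave RNA, but predicting a constant level also assumes that the cell changes neither term. In fact, blocking COX1 translation this way can lower the transcript quickly and steeply in human cells, though not in isolated mitochondria. The procedure follows from separating the quantities involved.

1. RNA abundance does not measure translation. Titrate from about 2 µM conjugate with an endosomal delivery reagent, targeting the first 40 or so nucleotides, and label new mitochondrial proteins under emetine. Synthesis should drop within three hours, while existing protein takes days to decline.
2. Each PCR cycle roughly doubles the product, so starting RNA is proportional to 2^(−Ct). Taking ΔCt = Ct(COX1) − Ct(reference) cancels loading. With ΔΔCt = ΔCt(treated) − ΔCt(mock), fold change is 2^(−ΔΔCt).
3. A fall against TBP could reflect general mitochondrial RNA loss. Repeat against ND1 and CYTB, and measure mitochondrial DNA. Selective loss appears with both kinds of reference while DNA holds steady.
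4. Those ratios require stable references. Sample from a few hours to 72 hours, but judge specificity within 48, before other transcripts dip.
5. The reagent both binds and blocks, whereas a scrambled control does neither. Isolate binding with a morpholino about 200 nucleotides in, verifying that it spares translation.
6. Test inhibition with thiamphenicol, alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal morpholino suggests translation-dependent abundance.
7. Ribosome-bound RNA equals total RNA times the fraction bound. For any loading assay, sample early and divide the bound fold change by the input fold change.

The link to translation remains a proposal. For unknown reasons, labs find that ribosome inhibitors lower, raise or spare COX1 mRNA, so a negative drug result does not establish an artifact. The depletion evidence comes from one cell line, and transcripts differ, so she must measure each target in her own cells.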